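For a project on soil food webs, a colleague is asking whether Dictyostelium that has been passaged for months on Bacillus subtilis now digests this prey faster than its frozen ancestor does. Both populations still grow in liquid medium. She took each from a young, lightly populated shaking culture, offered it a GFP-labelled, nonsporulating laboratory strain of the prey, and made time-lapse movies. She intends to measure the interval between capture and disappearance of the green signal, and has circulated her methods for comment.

The ancestor's speed determines whether this design can answer her question. With harmless Klebsiella as prey, amoebae from young cultures need just 3–5 minutes, leaving an improved population almost no time to save. She should score the ancestor first. If it is already slow, the cultures are suitable. If it is similarly quick, she should slow it as follows.

1. Grow the ancestor alone to 0.7, 2, 3.5 and 5 × 10⁶ cells/mL. Select the lowest density giving a median signal lifetime of 15–20 minutes with normal crawling and feeding, and settle this before comparing populations. Dense growth slows Klebsiella destruction roughly three- to sixfold in one amoeba background, for unknown reasons. This step will show whether it works with her prey.

2. Bring both populations to that density together. Inoculate at target / 2^(t/d), where t is growth time and d is each population's measured doubling time. Passaging may have changed d, and a denser ancestor could mimic adaptation.

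3. Rinse predators and prey in pH 6 phosphate buffer with 100 mM sorbitol. Let the bacteria settle and add about one amoeba for every three.

4. Record every 30 seconds for two hours, in five planes 3 µm apart, so that prey drifting out of focus are not counted as digested.

5. Follow about 30 bacteria per population in each of eight independent experiments, always including the ancestor.

6. Draw Kaplan–Meier curves starting at capture, censoring prey that remain green when tracking stops. Take the areas over 0–75 minutes and compute 100 × ancestral area / passaged area. Each experiment supplies one replicate, and values over 100 mean quicker digestion.

7. Confirm that the ancestor stayed slow, that differences do not follow harvest counts, and that phagocytosis and macropinocytosis rates are comparable.

Any advantage should be reported as applying to dense cultures, since it may not hold in sparse ones.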